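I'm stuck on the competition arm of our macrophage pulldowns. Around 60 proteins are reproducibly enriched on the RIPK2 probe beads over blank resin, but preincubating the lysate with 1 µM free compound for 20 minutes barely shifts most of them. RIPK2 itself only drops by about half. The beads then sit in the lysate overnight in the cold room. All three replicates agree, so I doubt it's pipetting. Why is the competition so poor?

The overnight incubation is my main suspect. The beads carry far more ligand than your 1 µM competitor, so whenever RIPK2 releases free compound it can be captured and held. Over many hours, you lose the head start from preincubation. Preincubate for 45 to 60 minutes, then capture for only 30 to 60 minutes at 4 °C, keeping the compound present.

Next, 1 µM may simply be too little. Lysate protein soaks up hydrophobic compounds, and weaker off-targets need more anyway. Go to 10 µM, or 30 µM if it stays soluble, with matched DMSO.

The beads may also be too heavily loaded, which both outcompetes free drug and encourages sticking. Try a third as much resin, or recouple at around 0.2 to 1 µmol per mL.

Finally, many of those 60 proteins probably aren't specific targets. Blank resin doesn't control for binding to the linker or a hydrophobic, ligand-coated surface, and overnight incubation gives aggregates time to collect. Even a good experiment may compete only a handful. Spinning the lysate hard just before use will help.

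To separate these, run a RIPK2 blot comparing one hour with overnight capture at 0, 1 and 10 µM, plus a one-hour set with fewer beads. Improvement with shorter capture points to timing, improvement only at 10 µM to dose, and improvement with less resin to excess ligand. Blot the unbound fractions too, because near-complete RIPK2 depletion in the DMSO sample means you can afford fewer beads. Aim for at least 80 to 90% competition before returning to MS.

If RIPK2 still won't shift, try fresh compound and a known binder such as ponatinib. If ponatinib works, suspect your compound's solubility or affinity. If neither does, remake the beads at lower density. Once RIPK2 competes cleanly, run a dose series and count the proteins that fall with dose as candidate targets or their partners, treating the flat ones as background.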